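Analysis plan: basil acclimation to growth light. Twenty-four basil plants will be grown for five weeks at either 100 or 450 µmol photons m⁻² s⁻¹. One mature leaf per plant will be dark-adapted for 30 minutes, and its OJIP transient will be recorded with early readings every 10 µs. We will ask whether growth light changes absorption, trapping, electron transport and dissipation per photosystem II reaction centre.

Standard JIP-test fluxes assume unconnected photosystems, but growth light can alter connectivity enough to create or reverse differences. We will therefore estimate each trace's curvature C from fluorescence at 50, 100 and 300 µs, 2 ms (FJ) and the maximum (Fm):

- VJ = (FJ − F50)/(Fm − F50)
- W = (F100 − F50)/(FJ − F50)
- WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5)
- C = (WE − W)/[VJ × W × (1 − WE)]

All four fluxes, calculated with F50 as origin, will be multiplied by that trace's 1 + C. We will test corrected and uncorrected values, reporting any difference that vanishes or reverses as dependent on the connectivity model.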